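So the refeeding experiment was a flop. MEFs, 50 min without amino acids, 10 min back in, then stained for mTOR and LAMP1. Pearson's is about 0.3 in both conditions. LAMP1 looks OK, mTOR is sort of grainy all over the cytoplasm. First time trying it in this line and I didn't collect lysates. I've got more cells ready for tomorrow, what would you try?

I'd suspect the mTOR stain first, as graininess in both conditions often means background, though the refeed may also have failed. Tomorrow, run fed, starved and refed coverslips with matching lysates for phospho-S6K (Thr389) and total S6K. If phosphorylation falls and rebounds, the problem is the imaging.

1. For staining, use an antibody established for lysosomal mTOR, such as Cell Signaling's 7C10, around 1:200 overnight at 4°C. mTOR antibodies can differ in which pool they reveal, so even one validated by knockdown may miss the lysosomal signal. If you used a different one, check it against 7C10 on parallel refed coverslips. Fix immediately in 4% PFA for 15 minutes, and compare 0.1% Triton for 5 minutes with 0.05% saponin kept in throughout. Include a secondary-only control.
2. If phospho-S6K stays low, improve the refeed. Use the full amino acid mixture, including glutamine, warm and at the right pH, and sample at 10 and 30 minutes. Keep glucose and 10% dialysed serum present throughout, since S6K also needs growth factor input.
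3. If phospho-S6K stays high, starvation is incomplete. Rinse twice with amino acid-free medium, avoid ordinary serum, and try two hours.

Pearson's can also hide modest recruitment. On single confocal planes, measure mTOR intensity inside a LAMP1 mask relative to the remaining cytoplasm, which you can try on your existing images tonight.

If you can spare a coverslip, refeed with 250 nM Torin1, which usually strengthens lysosomal mTOR staining. If even that stays grainy and the blot responds normally, change the antibody.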